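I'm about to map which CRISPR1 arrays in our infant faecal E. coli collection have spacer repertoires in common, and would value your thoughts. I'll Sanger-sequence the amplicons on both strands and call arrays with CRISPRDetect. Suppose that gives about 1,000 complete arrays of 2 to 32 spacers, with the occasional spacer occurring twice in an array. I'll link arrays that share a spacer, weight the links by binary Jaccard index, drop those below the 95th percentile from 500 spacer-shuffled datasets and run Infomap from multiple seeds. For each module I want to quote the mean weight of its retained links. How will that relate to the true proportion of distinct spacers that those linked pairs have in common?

On the face of it, they should be the same, since binary Jaccard is the number of distinct spacers shared divided by the number of distinct spacers in either array. Could ignoring repeated spacers distort that? A count-based index would score a few pairs differently, but you're asking about distinct spacers, so counting each once is exactly right. The percentile cutoff favours stronger links, but you're describing only those retained pairs, and Infomap groups arrays without changing their weights. So the simple reading holds. Each module's mean weight equals the average proportion of distinct spacers its linked pairs share, and 0.6 means they share, on average, 60% of their combined repertoire.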